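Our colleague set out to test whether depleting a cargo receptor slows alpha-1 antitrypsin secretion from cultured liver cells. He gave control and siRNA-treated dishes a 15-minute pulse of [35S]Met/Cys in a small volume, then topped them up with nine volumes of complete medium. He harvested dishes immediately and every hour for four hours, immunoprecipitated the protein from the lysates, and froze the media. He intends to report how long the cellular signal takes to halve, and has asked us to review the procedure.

The main thing missing is evidence that topping up the dishes stopped the labeling. If cells keep making radioactive protein, the starting value is too low and early secretion is hidden. By simple arithmetic, 20% extra label lengthens the time to reach half the starting signal by about a quarter. Hourly lysates could easily conceal this.

Incorporation can persist for up to 30 minutes in certain procyclic trypanosome lines. The evidence is narrow, and liver cells may behave differently, so he should let a pilot decide.

1. Chase control and depleted cells with and without cycloheximide, harvesting at 0, 5, 10, 20 and 30 minutes. A reasonable trial range is 10–100 µg/mL final, which needs confirming in these cells.
2. Immunoprecipitate from both lysate and medium, and add the signals together. Secretion only moves label between the two, so a sustained increase means that incorporation is continuing. A decrease points to degradation or incomplete recovery.
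3. If the sum stays level without the drug, keep the original chase. If it increases, adopt the lowest dose that prevents the increase. Rescaling to the highest point or deleting early samples is a poor substitute, because protein is already leaving during that interval.
4. When the drug is needed, mix it into the prewarmed complete medium beforehand. End the pulse with nine volumes of this medium, mix, and chill the time-zero dish at once. Handle control and depleted cells identically.
5. Follow three biological replicates for about four hours. The cellular signal should show no initial rise, and secreted protein should accumulate as it falls.
6. Fit the fraction remaining to F(t) = exp(−kt), check the fit, and report ln(2)/k with a confidence interval. Flag half-times longer than the chase as extrapolations.
7. Compare the later decay rates with and without cycloheximide, since stopping translation might alter secretion. Be similarly cautious about comparisons with drug-free half-times.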